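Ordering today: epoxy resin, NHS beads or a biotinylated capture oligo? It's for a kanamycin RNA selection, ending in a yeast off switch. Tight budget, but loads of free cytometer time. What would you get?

Get the biotinylated capture oligo, plus streptavidin magnetic beads. Capture selection leaves kanamycin free in solution and favours RNAs that change structure on binding, so it is a good route to aminoglycoside switches in yeast. Both epoxy and NHS coupling would attach kanamycin through a mixture of its amines, which the RNA needs for recognition.

Order an HPLC-purified oligo with a biotin on a flexible spacer, complementary to a fixed docking segment of about 12 to 14 bases between your library's random regions. Keep AUGs out of all the fixed transcribed sequence, since upstream starts will suppress your reporter. The beads will be the main recurring cost, so use about 1 nmol of RNA in round one and scale down five- to tenfold afterwards.

Anneal the RNA and oligo before loading, and select near physiological salt with 1 to 2 mM magnesium. Wash thoroughly, do a buffer-only elution, then elute for the same time with about 1 mM kanamycin, dropping to 100 µM or below as the pool responds. Expect roughly eight to twelve rounds, and save each one, along with some starting library.

Once kanamycin elution clearly beats buffer, put that pool and its neighbours into the 5′ UTR of a GFP reporter by gap repair, with mCherry for normalisation. Your free cytometer time pays off here, because few binders regulate. If it sorts, alternate bright without ligand and dim with it. Otherwise, screen several hundred clones in 96-well plates, discarding the dark ones first.

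Avoid strains or plasmids carrying kanMX, because its enzyme phosphorylates kanamycin. Use the same kanamycin preparation throughout, and check growth and control fluorescence up to a few millimolar, as uptake may be limiting.

Epoxy resin is a cheap, established route to binders, and I would add it if capture fails to enrich or you need the strongest possible switch. Capture washes away RNAs that bury the docking segment in their own fold, and these can be strong regulators. A column can keep them, though there is no guarantee of a better switch. Run it separately from the starting library, and use your cytometer time on several hundred late-round clones, even if the pool looks inactive overall. NHS beads make more sense for a ligand with one dispensable amine.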